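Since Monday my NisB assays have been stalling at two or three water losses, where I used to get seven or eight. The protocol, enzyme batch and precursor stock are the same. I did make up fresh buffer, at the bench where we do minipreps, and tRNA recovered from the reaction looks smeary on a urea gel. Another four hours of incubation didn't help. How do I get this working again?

Your new buffer is very likely contaminated with RNase A from the miniprep resuspension solution. NisB needs glutamyl-tRNA for every dehydration, so once the tRNA is degraded, extra time achieves nothing.

I would replace the suspect materials together:

- Remake the buffer away from the miniprep bench, with nuclease-free water, clean stocks and new plasticware. Autoclaving won't reliably destroy RNase A. Check the pH on a portion you discard, since shared electrodes spread contamination.
- Open fresh aliquots of tRNA, ATP, glutamate and magnesium, and replace any enzyme or precursor that has touched the suspect buffer.
- Use filter tips, fresh gloves and pipettes that aren't used for minipreps, and clean the work area with an RNase decontaminant.
- Add murine RNase inhibitor at about 1 U/µL before the tRNA, with around 1 mM DTT to keep it active. Avoid much more DTT, which can add to the dehydrated residues.

To confirm the source, incubate good tRNA for an hour at assay temperature in the suspect buffer, the replacement buffer and clean water, then run a urea gel beside untreated stock. Smearing only in the suspect buffer settles it. If the untreated stock is smeared too, you need new tRNA. If everything stays intact, repeat with each remaining assay component, including the proteins.

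Alongside that, run a clean assay, which should return to seven or eight water losses. If it still stalls with intact tRNA, check the pH (about 7.5), magnesium and ATP against your old recipe, then try fresh GluRS, because poor charging gives the same partial ladder.

Keep the stalled reactions if precursor is precious. The partly dehydrated peptide can usually be taken further, but purify it by HPLC first, as RNase A can survive both heating and a simple desalt.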